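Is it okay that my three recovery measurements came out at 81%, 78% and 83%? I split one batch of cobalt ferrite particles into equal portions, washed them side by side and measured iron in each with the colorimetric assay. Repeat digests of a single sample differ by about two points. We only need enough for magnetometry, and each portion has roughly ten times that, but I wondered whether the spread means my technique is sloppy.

Yes, that is fine, and nothing here suggests sloppy technique. Your recoveries average about 81% with a standard deviation of 2.5 points. Repeat digests of one sample already differ by about two points, so a range of five across three separately washed portions is compatible with assay scatter plus small, ordinary differences in splitting and decanting. With ten times the material you need, there is no reason to repeat the washes.

Record it as 81 ± 3% (mean and standard deviation, n = 3) and go on to the magnetometry, where sample preparation will matter much more:

- Know how much ferrite is in the holder. Dry mass includes ligands, so correct it by thermogravimetry or digest the measured sample afterwards and use your iron assay, allowing for the cobalt to iron ratio.
- Immobilize the powder, for example in wax or eicosane, because particles that rotate in the field distort the loop and lower the apparent coercivity.
- Use the highest field available, especially at low temperature, since cobalt ferrite can be hard to saturate.

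Any of the three portions will do, and you can keep the others as spares.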